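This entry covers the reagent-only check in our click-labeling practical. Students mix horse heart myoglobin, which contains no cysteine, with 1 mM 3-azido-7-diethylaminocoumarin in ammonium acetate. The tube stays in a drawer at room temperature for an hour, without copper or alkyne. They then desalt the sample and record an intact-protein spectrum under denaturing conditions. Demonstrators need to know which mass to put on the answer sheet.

1. Check for a reactive free thiol, since that is what lets a millimolar aryl azide give a sulfenamide and a −32 Da species without copper. This myoglobin has no cysteine, so neither product applies.
2. List the usual unmodified apomyoglobin mass, about 16,951.5 Da, because denaturation releases the heme.
3. Deconvolute with the standard settings and compare with untreated myoglobin to confirm calibration. The two masses should agree, and no thiol-blocked sample or additional product search is needed.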